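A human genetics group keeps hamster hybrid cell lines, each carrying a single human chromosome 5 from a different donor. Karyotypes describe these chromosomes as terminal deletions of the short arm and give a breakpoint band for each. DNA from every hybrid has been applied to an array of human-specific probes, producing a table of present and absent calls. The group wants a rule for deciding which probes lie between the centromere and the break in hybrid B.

Start with what produces a signal. Let x be a probe's distance from the centromere and b(i) the breakpoint in hybrid i. A clean terminal deletion gives a signal exactly when x < b(i), which suggests reading the answer from B alone.

However, a broken chromosome can regain a distal fragment too small for banding to reveal. Call that possibly empty segment F(i). The real rule is:

Signal occurs when x < b(i) or x lies in F(i).

A positive in B therefore has two explanations, and replicate arrays reproduce both equally well.

Now take an independent hybrid C with b(C) > b(B). If x < b(B), then x < b(C), so C must be positive. A probe in F(B) lying beyond b(C) will be absent unless C happens to carry that fragment too. A larger deletion cannot make this distinction, because absence there also fits a position between its break and B's. The procedure follows.

1. Confirm each probe's arm with controls carrying the intact chromosome, no chromosome 5 and a single arm.

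2. Compare B with at least two independent, less deleted hybrids. Include one broken just beyond B, since a much longer arm may itself span F(B). Use all hybrids for important probes.

3. Call a probe proximal only if B and all the less deleted hybrids are positive. Call it distal if B is negative and the series is consistent.

4. Place probes present in B but missing from longer arms using the other hybrids. Retest isolated exceptions. Many probes sharing one exception indicate a rearrangement and get their own bin.

5. Since the b values are themselves estimates, reorder the hybrids to minimize cases where a shorter arm has a probe that a longer arm lacks. Read each hybrid's content from that table.

6. Check placements against the genome assembly before choosing flanking probes.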